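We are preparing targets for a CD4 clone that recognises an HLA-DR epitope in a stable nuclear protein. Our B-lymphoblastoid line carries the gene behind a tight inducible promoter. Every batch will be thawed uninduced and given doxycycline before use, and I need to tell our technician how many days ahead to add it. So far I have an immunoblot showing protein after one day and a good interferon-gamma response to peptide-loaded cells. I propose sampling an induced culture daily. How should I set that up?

Your daily induction series is the right experiment. Such a series misleads when it is read as the speed at which established cells replace class II epitopes, because it includes the days needed to accumulate antigen. That question calls for a 20-minute strip on ice at pH 3.1, followed by reculture. Your batches will all start uninduced, however, so accumulation is part of the waiting time you need to measure.

1. Thaw and rest the cells exactly as the technician will. Divide them into induced and uninduced flasks, and grow an antigen-negative line alongside them.
2. Add doxycycline at the intended working dose. Renew it at each feed and keep cell density consistent.
3. Harvest on day zero and daily for about ten days, continuing if the response is still rising. Expect little for the first day or two and a plateau after a week or more, even though protein is visible earlier. Staggering the induction dates lets you harvest everything together.
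4. Stop further presentation with 10 minutes in 1% paraformaldehyde. Quench for another 10 minutes in 0.2 M glycine and wash well. Live targets would keep advancing overnight and blur the time points.
5. Test all samples against one preparation of the clone, beginning with 2,000 T cells per 100,000 targets. Read interferon-gamma after 18 hours.
6. Run graded peptide concentrations on the same plate, so that you can distinguish a true presentation plateau from the clone reaching its maximum output.
7. Deduct the antigen-negative reading and graph the response by day. The uninduced flask will reveal any promoter leak.

Give the technician the earliest day on which recognition is strong and changes little from the next day's value. Confirm it with a second thaw, since timing varies with the antigen and line. Record the result as the time from induction to usable targets.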